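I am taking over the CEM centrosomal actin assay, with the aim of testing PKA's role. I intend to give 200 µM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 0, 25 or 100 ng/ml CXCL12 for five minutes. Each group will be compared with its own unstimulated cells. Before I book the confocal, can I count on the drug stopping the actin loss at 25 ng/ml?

I can expect it to reduce the loss, but I shouldn't expect a complete block. In these cells the antagonist partly counters the response to 25 ng/ml, though it fails against 100 ng/ml. It also raises resting centrosomal actin, so actin can drop and still finish above the untreated resting level. A high endpoint alone therefore proves little. Success means a smaller fall from the drug's own baseline than from vehicle's, with vehicle cells plainly responding. I'll book the session and use that as my criterion.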